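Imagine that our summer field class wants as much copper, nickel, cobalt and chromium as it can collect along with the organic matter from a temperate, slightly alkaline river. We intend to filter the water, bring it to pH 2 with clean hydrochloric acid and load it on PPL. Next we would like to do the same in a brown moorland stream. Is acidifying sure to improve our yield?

For the river, you have good grounds to expect it. In temperate summer river water with around 400 µmol/L of dissolved organic carbon, acid loading beats natural pH about twofold for copper and nickel, fourfold for cobalt and by tens of times for chromium. Remember that you still leave most behind. You collect about a third of the carbon, and a tenth or less of the copper and cobalt.

The moorland stream is a different matter. Acid can also reduce the recovery of copper complexes, so humic or naturally acidic water needs testing first, as does polluted or low-carbon water. Nor should you assume the gain for iron or another sorbent.

How do we test? Take a representative sample of each water and extract replicates at pH 2 and untreated. Give each pH its own blanks, because chromium blanks can be large, and compare element by element.

So we will acidify the river samples, report them as PPL-extractable metal at pH 2 without calling them native complexes, and let the paired extraction decide for the stream.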